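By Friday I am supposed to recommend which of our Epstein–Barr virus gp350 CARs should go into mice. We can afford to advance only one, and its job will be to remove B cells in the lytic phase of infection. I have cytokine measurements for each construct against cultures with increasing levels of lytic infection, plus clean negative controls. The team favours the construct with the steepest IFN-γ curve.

Before ranking anything, I need to know what that slope rewards. Lytic cultures release virions bearing gp350, and virions can activate a CAR themselves. We could spend our budget on the best particle detector. Clean negative controls would not warn us, and washed targets would simply release more virus. I have no evidence yet for these binders, so I will check each one.

1. Most importantly, I will leave out the B cells. Each well gets 50,000 T cells and purified virus at zero or 0.5–8 infectious units per cell, with cytokines read at 24 hours. Irrelevant CAR and non-transduced cells run alongside, and anti-CD3/CD28 confirms responsiveness. Activation limited to a gp350 construct means it senses virions.

2. I will count supernatant genomes by qPCR at each infection level and match virion-only wells to them. Comparable secretion would make that construct's slope unreliable for ranking. Subtraction cannot rescue it, since additivity is uncertain.

3. I will time the cocultures by gp350 staining of unpermeabilised targets.

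4. I will measure lysis. If a suitable luciferase reporter virus is available, the score is six-hour coculture supernatant signal divided by the signal from infected wells lacking T cells, and it must exceed the non-transduced score. Otherwise I need a direct death assay on infected targets. Virus-free gp350 transfectants will show whether membrane antigen suffices for activation.

5. I will give no killing credit for reduced virus alone. Transferring cell-free coculture medium to other infected cultures, with and without cytokine neutralisation, will reveal soluble inhibition.

6. I will put an unrelated antigen on the targets and test its CAR across infection levels. This checks for suppression that particle stimulation could conceivably conceal.

My recommendation will rest on specific lysis backed by surface staining. If those results are not ready on Friday, I will say that the cytokines reflect cells, particles or both and cannot yet select a winner.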